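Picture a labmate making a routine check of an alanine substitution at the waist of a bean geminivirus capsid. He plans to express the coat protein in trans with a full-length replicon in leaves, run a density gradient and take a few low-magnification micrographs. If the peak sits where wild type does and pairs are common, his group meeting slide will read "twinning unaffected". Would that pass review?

It would not. Interface mutants expressed this way can band normally and produce abundant pairs of isometric shells with no detectable geminates. That happens in Ageratum yellow vein virus, and his bean virus pairs could be either form. He should negatively stain identically prepared mutant and wild type, code the micrographs, and count only pairs split by a straight, full-width line. Wild type should show some, and their absence from the mutant would then indicate an interface defect. He should replace the slide's claim with those junction frequencies, shown side by side.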